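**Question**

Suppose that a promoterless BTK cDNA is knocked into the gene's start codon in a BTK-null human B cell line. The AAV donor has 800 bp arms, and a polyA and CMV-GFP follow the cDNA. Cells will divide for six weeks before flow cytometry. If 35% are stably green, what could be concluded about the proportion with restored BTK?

**Model answer**

Unintegrated AAV is the obvious objection, but six weeks of division should dilute it away.

The weakness is that the observation and the claim have different requirements. Wherever a signal survives failure of a later step, it overstates function. Nerve terminals, for example, can retain a signal of pairing between fusion proteins even when cleavage of another partner prevents release.

Here GFP establishes that the donor is retained, while restoration also needs expression from the native promoter. The corrected share could be far below 35%.

At SH2D1A in T cells, a reporter with its own downstream promoter can leave a promoterless cDNA essentially unexpressed despite a polyA, possibly through promoter interference. A 2A-linked reporter without that promoter gives normal expression and tracks the protein. The evidence is limited and some loci tolerate two cassettes, so failure at BTK is only a suspicion.

Stain for BTK beside wild-type and unedited cells. If far fewer are BTK-positive than green, check integration by PCR with one primer outside an arm. Frequent correct integration without protein calls for rebuilding as cDNA-P2A-GFP, removing the cDNA's stop codon and CMV, and staining again.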